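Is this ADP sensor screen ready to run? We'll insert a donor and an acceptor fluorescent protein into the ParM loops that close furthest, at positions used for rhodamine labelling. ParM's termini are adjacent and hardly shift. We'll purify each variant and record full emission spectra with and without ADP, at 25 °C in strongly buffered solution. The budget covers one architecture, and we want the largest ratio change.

**Best answer:** People often worry about pH affecting the fluorophores, but your strong buffer covers that.

I'd question the step from a small label to a much larger one at the same working surface. An attachment has its own size and chemistry, so it can block contacts or make new ones. Chemists meet this when probes for finding a drug's RNA partners carry a built-in capture tag: unrelated RNA comes along, probably by sticking to the tag or linker, and hides the target.

Your risk is obstruction. Each insert is a folded domain of about 27 kDa, and two of them probably interfere with ParM's folding or closure. You may get few responders, which could persuade you that ParM makes a poor sensor.

I would change the architecture before ordering. Sites that take rhodamine need not take proteins, and ParM's adjacent termini can give more hits despite moving so little. The likely reason is that FRET also depends on the angle between fluorophores. That advantage is known only against a different pair of ParM loop sites, so insertions at your rhodamine positions remain an untested risk.

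Build donor–linker–intact ParM–linker–acceptor. Cross five donors with five acceptors, including native and circularly permuted forms, and test all 25, since winners follow no clear pattern. Keep those whose peaks reproducibly change in opposite directions, whether FRET rises or falls.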